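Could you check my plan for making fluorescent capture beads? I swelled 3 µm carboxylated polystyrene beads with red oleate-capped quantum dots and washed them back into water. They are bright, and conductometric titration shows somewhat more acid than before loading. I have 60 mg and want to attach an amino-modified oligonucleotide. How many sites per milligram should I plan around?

Provisionally, plan on a third of what the undoped beads can couple, then measure the loaded batch. Oleate-capped dots collect at the surface and probably block carboxyls, while their ligands seem to add groups that only protons reach. Titration can therefore rise as capacity falls. That fraction rests on one bead system, so run loaded and original beads in replicate, with no-EDC controls.

1. Activate 5 mg for an hour with excess EDC/sulfo-NHS in MES, pH 5.
2. React overnight in phosphate, pH 8, with N-APPA, a cleavable amine reporter. Check that a higher dose adds no signal.
3. Wash out free reporter, then cleave with 4 mM TCEP for 45 minutes.
4. Pellet, wash twice, and read the pooled supernatants at 343 nm, free of bead scattering.

Capacity in nmol/mg is 10⁶AV/(8,000lm), where A is blank-corrected absorbance, V is volume in mL, l is path in cm and m is mass in mg. Your oligonucleotide is bulkier, so take this as an upper limit and optimize its input separately.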